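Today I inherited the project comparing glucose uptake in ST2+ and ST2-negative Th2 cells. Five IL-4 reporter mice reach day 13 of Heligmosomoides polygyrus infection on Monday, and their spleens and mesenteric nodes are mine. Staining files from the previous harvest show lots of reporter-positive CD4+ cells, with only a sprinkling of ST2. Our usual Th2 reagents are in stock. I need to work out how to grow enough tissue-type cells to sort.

The reporter is already on at harvest, which tells me the infection has done the priming. What these cells lack is a tissue cue. Our usual polarization would give me GATA3 with almost no ST2, mainly because of the anti-CD3/CD28. Even topping it up with IL-33 would leave a smaller proportion and fewer ST2+ cells than omitting the antibodies. The mechanism is unknown, and worm antigen also gives ST2-negative cells, so I won't restimulate the receptor at all.

I'll isolate all CD4+ cells. Sorting on ST2 first would waste precursors, since about half the cells grown from negative Th2 cells end up positive. They go into uncoated 12-well plates, 1.2 mL per well at 0.5 million/mL, in RPMI 1640 plus 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin.

On Monday I add human IL-2 to 100 U/mL and mouse IL-33 to 25 ng/mL, then harvest on Saturday. IL-4 and anti-IFN-γ have no job here. If numbers fall short, I can include IL-25 and TSLP next time at 25 ng/mL apiece. It takes both, and less is known about that product.

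I must leave arginine at its normal 1.1 mM or so and avoid rapamycin or polyamine synthesis blockers during growth, or I'll alter the population I mean to measure.

Alongside, I'll run IL-2-only and anti-CD3/CD28 wells and judge by absolute GATA3+ST2+FOXP3− counts. PMA/ionomycin should reveal amphiregulin in around 80% of IL-4 expressers, but IL-2 alone gives about half, so secreted amphiregulin is my cleaner check. I also want to see CCR8 rising and some KLRG1.

The wells will still be mixed. For uptake assays I'll sort live ST2+ and ST2-negative cells, using the TSLP receptor in place of GATA3. My write-up will say resident-like, because CCR8 stays below tissue levels and actual residence remains unproven.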